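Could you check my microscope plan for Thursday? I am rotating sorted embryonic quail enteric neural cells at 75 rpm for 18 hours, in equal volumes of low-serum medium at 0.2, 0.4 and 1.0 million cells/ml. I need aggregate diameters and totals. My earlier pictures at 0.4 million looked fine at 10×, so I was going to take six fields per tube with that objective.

Your top density lies beyond the range where diameter holds steady, roughly 0.17 to 0.5 million cells/ml. Although these aggregates restrict their own growth, expect similar sizes only in the lower two tubes. The top tube should give smaller aggregates, and over five times as many as the lowest. The evidence is from one laboratory, so pilot both extremes before Thursday.

Choose your objective on the densest sample, starting with 20× phase contrast. Then divide 50 by the sparsest sample's count per field to get the minimum number of fields, as six may be too few.

Predict the ratio of totals as 5 × mean(sparse diameter³)/mean(dense diameter³), assuming equal incorporation and packing. Obtain actual totals by tiling each whole sample.

For sizing, let aggregates settle for five minutes and swirl the bottom 20 µl in a non-adhesive dish. Decide beforehand what qualifies, and tally small or loose clusters separately so that you do not exclude the effect. Confirm it in independent preparations, checking for dead or free cells if totals fall short.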